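Dear student,

How can a probe miss something that is right in front of it? In Pseudomonas biofilms, messenger RNA lies along fibres of DNA outside the cells, yet matching probes barely label it. The DNA is in the way, and must be partly digested first.

Or take nanoparticles bearing biotin on polymer tethers. Streptavidin ordinarily grips biotin avidly, but binds poorly when the surrounding coat stands as tall as the tethers, probably because neighbouring chains engulf it. In both cases, being on the outside doesn't guarantee being reachable.

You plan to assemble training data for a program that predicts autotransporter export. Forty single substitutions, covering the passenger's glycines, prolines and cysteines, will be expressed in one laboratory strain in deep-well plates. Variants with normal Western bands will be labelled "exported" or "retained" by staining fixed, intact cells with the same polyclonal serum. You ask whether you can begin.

Your negative label rests entirely on a failure to bind, which obstruction produces as readily as absence does. The epitopes are your RNA or biotin, and the obstruction could be another stretch of the passenger itself. Errors would run towards "retained", and your program would partly learn what the serum recognises.

One substitution can silence even polyclonal staining while export, function and blotting remain normal, probably by rearranging the fold. Nobody knows how often. You have no separate coating to trim, so label dark variants "not detected" and test them independently. Shave unfixed cells with 20 µg/mL proteinase K at 37°C, sparing a protease-sensitive periplasmic control, and blot. Also stain a version tagged far from the substitution. Reserve "retained" for variants that show no surface tag, release no passenger and are digested only after permeabilisation.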